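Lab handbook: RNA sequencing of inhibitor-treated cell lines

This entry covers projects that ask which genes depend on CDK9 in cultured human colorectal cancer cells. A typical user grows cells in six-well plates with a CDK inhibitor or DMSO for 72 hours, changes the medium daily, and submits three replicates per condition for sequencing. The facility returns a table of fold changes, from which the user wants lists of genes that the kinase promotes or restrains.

Book an early harvest as well as the final one. Endpoint fold changes combine the effect of inhibition with the cells' adjustment to it. With CDK2/9 inhibitors, a transcript such as MCL1 can drop within hours and return to control levels or higher within a day, while the kinase's target is still poorly phosphorylated.

1. Seed matched drug and DMSO wells for RNA and protein at roughly 4, 12, 24 and 72 hours. Protect the first harvest above all others, because even a one-day sample can miss the initial fall.
2. Blot each harvest for RNA polymerase II phospho-Ser2, CDK9 and a loading control, since fresh medium does not prove continued inhibition. Add total polymerase II if you have a suitable antibody. Without it, less polymerase looks the same as less phosphorylation.
3. Calculate R = normalised phospho-Ser2 with drug ÷ normalised phospho-Ser2 with DMSO at the same time. A return towards one suggests adaptation. Plot CDK9 alongside R, but treat it only as a clue, because the protein can be unchanged or lower in treated mammalian cells.
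4. Assign each gene's direction from the earliest RNA for which R is clearly below one. This is the decisive step, as the cells have had the least time to compensate. Label subsequent reversals as possible rebound. A low R at 72 hours makes escape from the drug unlikely, but does not exclude transcript rebound.
5. Test important genes by genetic depletion of CDK9, because inhibitors have other targets. Quantify the remaining protein, since a large loss of mRNA can leave most of it in place.

Phosphorylation can recover in flavopiridol-treated zebrafish, but that evidence is limited and may not carry over to your line, so rely on your own blots. If only endpoint material exists, title the table "Response to prolonged exposure" and note that activity may have recovered and changes may be compensatory.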